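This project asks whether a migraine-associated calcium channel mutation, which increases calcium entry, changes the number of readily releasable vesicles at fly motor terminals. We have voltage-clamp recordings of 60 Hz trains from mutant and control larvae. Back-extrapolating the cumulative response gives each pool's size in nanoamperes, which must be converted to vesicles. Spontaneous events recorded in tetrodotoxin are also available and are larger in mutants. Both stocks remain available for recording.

We will divide each intercept by quantal size measured from evoked responses. Mutant minis can stay inflated in tetrodotoxin, probably through multivesicular release, making the pool look falsely small.

Without tetrodotoxin and at the same holding potential, we will lower calcium separately for each genotype until about 80% of suprathreshold stimuli fail. We will collect about 100 successes and use the center of the first amplitude peak above the failures. Because the evidence for multivesicular minis is indirect, we will compare that peak with control minis and confirm that it stays put in still lower calcium.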